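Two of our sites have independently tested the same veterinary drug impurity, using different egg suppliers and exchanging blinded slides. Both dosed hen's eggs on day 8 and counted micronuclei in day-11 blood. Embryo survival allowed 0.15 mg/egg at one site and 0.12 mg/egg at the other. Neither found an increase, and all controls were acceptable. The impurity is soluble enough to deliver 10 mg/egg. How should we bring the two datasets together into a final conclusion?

Hold off on a final conclusion. Agreement shows that the result is repeatable, but both sites share the same weakness. Embryo deaths restricted dosing to well under 1 mg/egg, where some genotoxins kill before they produce a detectable rise in micronuclei. Pooling would only give you a more precise answer at doses that may be too low.

Amend the shared protocol as follows.

1. Move treatment to one application on the inner shell membrane on day 9. At that age, tolerance can be around two to ten times greater. Do not replace this with treatment on days 8, 9 and 10, since a larger cumulative dose has not translated into better detection.
2. Have each site determine a new maximum that preserves at least 40% viability. Both should explore beyond 1.5 mg/egg, which your solubility permits. Give this step the most care, as carrying over the existing doses would surrender the advantage of older embryos.
3. Include no fewer than three doses up to each site's maximum, with concurrent solvent and positive controls. Start toxic groups with as many as 18 eggs.
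4. Leave sampling on day 11. Read 1,000 erythrocytes per egg from six viable eggs in every group, keeping the slides blinded.
5. Calculate √x + √(x+1) from each count x, and then take group means.
6. Judge each run against that site's own transformed history. Accept it if the solvent mean is at most its historical mean plus two standard deviations and the positive control is at least its historical mean minus two.
7. Look for treated means above the historical solvent mean plus four standard deviations, or significance in a one-sided umbrella Williams test (P < 0.05). A positive also needs to exceed the historical range and show dose dependence or reproducibility.

Only a handful of substances support the later schedule, and the added tolerance is unexplained. Your two sites are well placed to check whether both the higher limit and any response reproduce. A confirmed day-9 positive would outweigh both earlier negatives.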